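Dear student,

It is easy to read a strong blot band, seen with three suppliers' antibodies, as certainly your protein. All three can be binding something else, probably because they recognise overlapping regions. You learn more by depleting the protein and watching which band fades.

It is equally easy to prize a mutation found in every winner from a gene library. It may have been common before selection, possibly through a cloning bottleneck, as unselected clones would reveal. Both mistakes count one piece of evidence several times.

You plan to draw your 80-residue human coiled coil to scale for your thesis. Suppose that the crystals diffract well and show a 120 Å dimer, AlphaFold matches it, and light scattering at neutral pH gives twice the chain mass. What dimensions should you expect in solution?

Your crystal and prediction may be no more independent than those antibodies or winners. They can share a wrong packing, probably because helices have several of comparable stability. Nor would the mass change if both chains doubled back. Your drawing could be twice too long, and too thin.

Please keep two outcomes in mind, the extended pair and a short four-helix dimer, until you have size-exclusion-coupled small-angle X-ray scattering data. Like depletion, this can contradict the consensus. Use wild-type protein where the dimer dominates, and extract length and cross-sectional radius. Expect about 120 Å and 8–9 Å for straight chains, or about 60 Å and 10–14 Å for hairpins, and draw the model that fits both dimensions and the whole curve.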